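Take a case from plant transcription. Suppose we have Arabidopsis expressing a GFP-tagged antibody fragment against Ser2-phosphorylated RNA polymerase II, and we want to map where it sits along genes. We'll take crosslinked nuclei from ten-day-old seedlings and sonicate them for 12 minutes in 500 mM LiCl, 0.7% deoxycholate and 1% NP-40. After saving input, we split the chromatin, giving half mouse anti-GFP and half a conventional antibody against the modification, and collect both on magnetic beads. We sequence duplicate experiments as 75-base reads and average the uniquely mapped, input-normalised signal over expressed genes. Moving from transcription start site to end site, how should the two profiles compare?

Both pulldowns start from the same chromatin, so fragmentation and mappability are shared and largely cancel. What differs is the route to the DNA. The conventional antibody captures phosphorylated polymerase directly, whereas anti-GFP needs the probe to have stayed attached to it.

A transiently binding fragment could be stripped during sonication in 500 mM LiCl and detergent. However, the material is already crosslinked, so covalently trapped probe will survive, and GFP generally tolerates such buffers. Incomplete trapping lowers yield, but would alter the shape only if its efficiency varied substantially along genes. There is little reason to expect that for a probe bound to the same repeated polymerase tail throughout.

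Unbound probe could also be crosslinked to accessible chromatin. Input normalisation would not remove this, because the background belongs only to the GFP pulldown. It could raise the baseline or add a small shoulder near promoters. To reverse the profile, though, these chance contacts would have to outweigh specific binding, which is unlikely when nuclear isolation and stringent buffer remove much of the loose probe. A nuclear GFP-only line would test any unexpected promoter peak.

The two profiles should therefore have much the same shape, low at the transcription start site, rising through the gene body, and peaking around or just beyond the end site before falling away. This follows the accumulation of Ser2 phosphorylation during elongation and the slowing of polymerase at 3′ processing. The anti-GFP curve may be weaker and somewhat flatter, so agreement should be judged by shape and peak position rather than height.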